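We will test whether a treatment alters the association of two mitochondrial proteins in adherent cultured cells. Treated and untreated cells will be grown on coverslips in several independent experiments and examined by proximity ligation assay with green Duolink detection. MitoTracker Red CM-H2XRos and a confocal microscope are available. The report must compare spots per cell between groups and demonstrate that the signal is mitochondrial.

All counts will come from coverslips without MitoTracker, thresholded against dye-free negative controls. Loading this dye before fixation can reduce spot numbers, and staining everything alike may not cancel the loss, since uptake depends on membrane potential. The limited evidence offers no correction factor, though identically imaged stained and unstained coverslips can reveal the loss. Parallel stained coverslips will show location in single planes and provide mitochondrial content, with immunofluorescence substituted for content if potential differs. If content changes, we will also divide mean dye-free counts by mean content per cell.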